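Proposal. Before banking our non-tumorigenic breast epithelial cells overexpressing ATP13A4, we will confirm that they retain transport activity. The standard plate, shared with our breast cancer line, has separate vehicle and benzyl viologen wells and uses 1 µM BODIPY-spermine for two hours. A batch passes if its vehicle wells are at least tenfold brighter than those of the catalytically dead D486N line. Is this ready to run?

Review. Spermine toxicity comes to mind with these cells, but it is chiefly a concern for long exposures, and yours is the usual two hours.

I also paused over one inhibitor serving two cell types, since a drug may hit a step on which only one of them relies. Possibly for that reason, benzyl viologen lowers native uptake in a breast cancer line but not in these overexpressers. Anyone scoring activity by the drug's effect would reject good cells, and would need the competing substrate MGBG (10 µM, 30-minute pretreatment) to see inhibition.

Your pass criterion, though, uses only vehicle wells. The treated overexpressers will probably stay bright, but their values never enter the decision, and the mutant supplies your baseline. Run the plate as written, and bank the batches that pass.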